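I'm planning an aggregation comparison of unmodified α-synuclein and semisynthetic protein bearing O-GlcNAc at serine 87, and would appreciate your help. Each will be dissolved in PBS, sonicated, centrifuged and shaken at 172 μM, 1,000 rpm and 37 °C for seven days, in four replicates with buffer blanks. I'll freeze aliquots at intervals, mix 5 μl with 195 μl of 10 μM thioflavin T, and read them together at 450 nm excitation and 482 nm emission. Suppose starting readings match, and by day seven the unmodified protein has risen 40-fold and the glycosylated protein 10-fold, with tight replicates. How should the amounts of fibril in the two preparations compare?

You can't tell from these readings alone. The glycosylated protein may have made less fibril, but a quarter of the signal need not mean a quarter of the amount.

Thioflavin T fluoresces when binding to a fibril restricts its rotation, so brightness depends on the number and shape of the binding sites. Different α-synuclein folds can differ several-fold in signal at equal mass, which is enough to explain your whole gap. That is a real possibility here, because serine 87 lies within or beside the ordered core of common folds, where a sugar could change the packing. Matching starting values and tight replicates say nothing about how brightly each fibril stains.

Ultracentrifuge the day-seven samples, for example at 100,000 × g for an hour, and quantify protein in the supernatants and pellets by SDS-PAGE or HPLC. Check by electron microscopy that the pellets are fibrillar. More glycosylated protein remaining soluble would support reduced assembly, whereas similar pellets would mean that it forms about as much fibril with a weaker dye response.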